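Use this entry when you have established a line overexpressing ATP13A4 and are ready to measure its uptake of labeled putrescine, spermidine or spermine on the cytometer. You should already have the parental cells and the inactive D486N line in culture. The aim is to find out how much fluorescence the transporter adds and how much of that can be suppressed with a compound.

An uptake signal that responds to an inhibitor in one cell line may ignore it in another. Benzyl viologen can reduce native uptake while sparing that driven by overexpressed ATP13A4, making an active transporter look idle.

1. Plate all three lines with heat-inactivated serum to limit polyamine oxidation. Leave out aminoguanidine, which may disturb endosomal uptake.
2. Give each line vehicle or 10 µM methylglyoxal bis(guanylhydrazone) (MGBG) for 30 minutes. This is the key choice, because MGBG competes with all three polyamines for uptake.
3. Incubate with 1 µM BODIPY-polyamine for two hours, wash and acquire. Include a viability stain, since overexpression sensitizes cells to MGBG.
4. Subtract background, then take wild type minus D486N in each condition to isolate the transporter's share. The fraction blocked is 1 − (treated difference/vehicle difference), and it may fall short of one.
5. Trust a large genetic difference over any drug result, because even MGBG is not specific to ATP13A4.
6. Try both compounds in each new line, as this advice rests on a single overexpression background.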